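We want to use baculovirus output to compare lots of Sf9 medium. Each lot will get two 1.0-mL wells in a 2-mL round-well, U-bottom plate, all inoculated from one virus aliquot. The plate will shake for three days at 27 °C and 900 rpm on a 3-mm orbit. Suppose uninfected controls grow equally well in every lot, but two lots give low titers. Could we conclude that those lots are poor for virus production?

Best answer: Differences between virus stocks would be the standard objection, but your single aliquot removes it. Look instead at whether the controls physically resemble the samples. Small particles stay suspended under mixing that lets large ones sink, so a control made of small particles cannot vouch for the mixing.

Your uninfected Sf9 stay small, while the infected ones swell and, at 900 rpm, settle and give irreproducible results. Two lots could come out low for that reason alone, with flawless controls, and you would discard good medium.

The conclusion therefore wouldn't follow. In these plates on a 3-mm orbit, infected Sf9 need about 1,200 rpm, whatever speed satisfies healthy ones. Run the whole comparison at that setting. When the cells have swollen, check for sediment as soon as the platform stops. Reject a lot only if its titer stays low in fully suspended replicate wells and in a flask control.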